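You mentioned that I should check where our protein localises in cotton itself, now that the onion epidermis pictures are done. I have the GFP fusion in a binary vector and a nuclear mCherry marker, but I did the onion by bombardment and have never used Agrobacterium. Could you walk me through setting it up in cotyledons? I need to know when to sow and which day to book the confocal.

Sow on day 0, infiltrate around day 10, when cotyledons are fully expanded, and book the confocal for day 13, with day 14 as backup. Grow a dozen seedlings at 25 to 28°C.

At sowing, transform each plasmid separately into LBA4404, which tends to express better in cotton than GV3101 (the marker needs a binary vector too). Colonies take two to three days at 28°C. Start selective overnight cultures on day 9.

Resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 200 µM acetosyringone at OD600 0.8, mix equally and rest for three hours. Nick each cotyledon's underside and infiltrate with a needleless syringe. Cover overnight, then keep at 23°C.

Image the lower epidermis away from the wound. Include free GFP and uninfiltrated controls, because cotton autofluoresces. If stress might relocate your protein, also try EHA105, which usually gives less signal but a milder wound response.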